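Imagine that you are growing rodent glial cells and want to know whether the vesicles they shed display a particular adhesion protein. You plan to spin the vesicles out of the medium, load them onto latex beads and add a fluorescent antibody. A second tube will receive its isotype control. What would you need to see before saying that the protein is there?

A bead glows whenever it retains antibody, for any reason. Human microparticles can outshine isotype for antigens their parent cells lack, and if antibody sticks to particles regardless of target, as seems likely, glial vesicles should be vulnerable too. Check using identically prepared vesicles from at least two cell types without the protein, since one can miss false staining. Match vesicle amounts and antibody concentration. Also stain blocked, empty beads, and if they keep glowing, try staining and washing before coupling, retaining your negatives. Claim the protein only when glial vesicles reproducibly outshine every negative.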